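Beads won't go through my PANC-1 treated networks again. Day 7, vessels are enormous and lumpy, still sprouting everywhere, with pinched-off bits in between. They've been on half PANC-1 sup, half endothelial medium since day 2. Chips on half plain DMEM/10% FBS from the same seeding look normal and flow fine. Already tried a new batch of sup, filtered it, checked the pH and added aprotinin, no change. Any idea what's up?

My best bet is that half PANC-1 supernatant is simply too strong, and I would drop to a third or less. Sustained angiogenic stimulation from tumour medium can keep vessels sprouting and fusing without maturing, leaving swollen segments joined by closed necks. Your DMEM controls argue against the seeding or dilution of the endothelial medium, and a new batch would deliver much the same overdose.

Next run, split one seeding across these conditions, with about three chips each:

- Try 10, 25 and 33% supernatant from day 2, since the limit may differ between lines. Make each up to half with plain DMEM/10% FBS so that only the dose changes. Choose one that gives irregular vessels that still perfuse reliably.
- Let another set connect in control medium, then add 25% from day 4 or 5, since established lumens are more likely to stay open.
- Keep your current mix and the DMEM control for comparison.

Before discarding the current chips, run fluorescent 70 kDa dextran across with a 5 to 10 mm head. If it stops at the necks, the network really is disconnected. If it crosses through the lumens while beads stall, they are wedging or sticking, so try 1 µm beads blocked with BSA. If it never enters the vessels, the openings at the gel edge are closed, and lining the side channels with endothelial cells around day 3 should help.

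The less likely cause is exhausted supernatant, which plain DMEM does not control for, though starvation usually gives thin, regressing vessels. Check its glucose, and standardise collection to 24 hours at 70 to 80% confluence in a fixed volume. Freeze one pooled batch so your chosen dose stays meaningful.

If you supplement with VEGF and FGF throughout, also try omitting them after the first 24 hours in extra 33% and control chips. They may add to the stimulation, but can also support perfusion, so compare both schedules.

If even low doses close the network, grow it normally until it perfuses and treat for just the last 24 to 48 hours. You can also move a few current chips to control medium for two or three days, but badly fused vessels may not recover, so I would reseed now.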